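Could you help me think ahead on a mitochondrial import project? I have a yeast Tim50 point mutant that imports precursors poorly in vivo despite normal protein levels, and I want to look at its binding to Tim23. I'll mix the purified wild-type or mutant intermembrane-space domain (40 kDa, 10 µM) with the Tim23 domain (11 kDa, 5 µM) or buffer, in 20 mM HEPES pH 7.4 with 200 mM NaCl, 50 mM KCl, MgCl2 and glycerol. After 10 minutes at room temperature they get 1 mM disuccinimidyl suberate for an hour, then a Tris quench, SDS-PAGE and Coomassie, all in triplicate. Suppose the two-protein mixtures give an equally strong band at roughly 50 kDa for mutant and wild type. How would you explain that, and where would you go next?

A band near 50 kDa fits one Tim50 domain joined to one Tim23 domain, at 51 kDa. DSS can also join copies of the same protein, but a Tim50 dimer would run near 80 kDa, and your buffer-only lanes will reveal any other product of Tim50 alone. Tim23 would need four or five linked copies to reach that position, which is implausible at 5 µM without a much stronger ladder of dimers and trimers beneath it. A 50 kDa band that appears on adding Tim23 can therefore be read as the heterodimer.

Equal bands then mean that the mutant still makes this contact about as readily as wild type under your conditions. An hour of crosslinking accumulates product, so this is a coarse comparison of binding and does not establish identical affinities. It is also quite compatible with poor import, because Tim50 has other jobs. It recognises incoming presequences, hands precursors from the TOM complex to the Tim23 channel, and helps regulate that channel.

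The likeliest explanation is that your mutation spares the basic Tim23 interaction and impairs another step, or one that requires the intact membrane complex. I would next compare presequence peptide binding by the two purified domains. Then, in isolated mitochondria, I would test crosslinking of an arrested precursor to Tim50 and co-isolation of Tim23 and Tim17 in digitonin, to distinguish defective precursor recognition or handover from defective assembly.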